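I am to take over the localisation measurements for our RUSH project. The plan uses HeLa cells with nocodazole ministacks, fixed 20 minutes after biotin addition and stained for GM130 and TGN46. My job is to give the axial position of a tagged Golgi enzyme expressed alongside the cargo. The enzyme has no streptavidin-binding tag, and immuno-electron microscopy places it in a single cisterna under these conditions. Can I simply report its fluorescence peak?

I should first be clear about what the peak represents. I would distrust it if I were using a wave of released cargo to identify an exit compartment. In human-cell ministacks, that signal can seem to settle at the trans-Golgi and reach the trans-Golgi network later, possibly because the early peak blends two pools. Labs do not all find the same thing, so for that job I would chase to an hour and check whether substantial cargo moved on in our cells.

My protein, though, is a resident enzyme. Biotin does not release it, and we already know that it occupies one cisterna under the conditions I will use. There are no flanking pools to mistake for a middle one. A peak is a fair measure of its position, so I can do the ordinary analysis.

1. I will measure the offsets between channels with multicolour beads and correct the images, since a small shift matters over the width of a stack.

2. I will choose isolated, unsaturated ministacks seen from the side, with GM130 and TGN46 clearly separated. I will set those criteria before looking at the enzyme channel.

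3. After subtracting background, I will draw a profile along each stack's axis and fit the peak in all three channels.

4. I will divide the distance from the GM130 peak to the enzyme peak by the distance from GM130 to TGN46. This puts stacks of different sizes on the same scale.

5. I will summarise the values by cell and then by independent preparation, giving the spread as well as the mean.

Later samples would tell me more about the travelling cargo, but I do not need them to place this enzyme. I will keep the 20-minute fixation and report the normalised peak position.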